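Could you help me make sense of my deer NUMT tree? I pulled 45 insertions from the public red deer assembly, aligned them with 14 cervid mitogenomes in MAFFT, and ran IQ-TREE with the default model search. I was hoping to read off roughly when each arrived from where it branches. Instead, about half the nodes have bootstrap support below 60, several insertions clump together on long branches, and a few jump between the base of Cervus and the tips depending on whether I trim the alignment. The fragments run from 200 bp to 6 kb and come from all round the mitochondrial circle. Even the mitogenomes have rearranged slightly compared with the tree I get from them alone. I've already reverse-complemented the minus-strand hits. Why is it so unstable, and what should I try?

The likeliest problem is that you're building one tree from fragments that barely overlap. Short ones carry little signal, and many share no sites with each other. NUMTs also evolve much more slowly, and with different substitution patterns, after insertion, so mixing them in can distort the mitogenome tree.

I'd place each one separately on a fixed backbone. Build that from the 14 mitogenomes, rotated to the same start, with the control region removed and a non-cervid outgroup added. Add the NUMTs with MAFFT using --addfragments and --keeplength, splitting any that cross the origin, and skip further trimming. Then run EPA-ng and report insertions with a likelihood weight of about 0.9 or more on one branch, giving the others a broader clade. Many under 500 bp will stay vague.

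The long-branch clump could be old insertions attracting each other, misalignment, or duplicates of a single insertion. Compare 1 to 2 kb of their flanks after masking repeats. Shared flanks indicate duplication, so count those once. Otherwise, inspect the alignments and add more distant ruminants, since they may predate deer.

Placement dates the split from the sampled mitochondrial lineages, which can be earlier than the insertion. For important or stubborn cases, check the same locus in sika, fallow and roe deer assemblies, because presence or absence brackets arrival independently. Before dating any that land near the tips, also compare each copy's identity to the same mitogenome, ideally including a second red deer assembly. If yours is several points higher, assembly or polishing may have overwritten an old insertion with mitochondrial sequence. Rebuild it from long reads anchored in the flanks, or leave it undated.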